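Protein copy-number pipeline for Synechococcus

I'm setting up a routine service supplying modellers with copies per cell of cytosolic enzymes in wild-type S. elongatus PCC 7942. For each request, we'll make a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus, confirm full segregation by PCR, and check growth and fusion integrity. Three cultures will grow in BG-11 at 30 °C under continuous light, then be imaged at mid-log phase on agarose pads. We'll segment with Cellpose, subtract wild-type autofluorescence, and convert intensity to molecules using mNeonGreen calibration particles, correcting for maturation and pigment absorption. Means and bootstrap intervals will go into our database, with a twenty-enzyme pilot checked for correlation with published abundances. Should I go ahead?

Several awkward features of this organism are already covered. It carries multiple chromosome copies, but full segregation ensures that untagged alleles are not contributing unseen protein. Its pigments emit and absorb light, which your subtraction and correction address, although scarce enzymes may still fall below detection. Maturation is corrected for, and the integrity check should catch free fluorophore. Circadian variation is possible, but continuous light without deliberate entrainment is a reasonable condition for a population mean.

What remains is that you will count molecules in a tagged strain, while the modellers will use the numbers as wild-type values. The fusion adds roughly 30 kDa, replaces the native C-terminus and lengthens the transcript. That can mask a degradation signal, alter messenger stability or disturb assembly of an oligomer, shifting abundance in either direction. Scarless editing preserves the promoter but prevents none of these effects. Normal growth is weak reassurance because many enzymes have spare capacity, and an intact fusion can still be present at the wrong level.

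The pilot is unlikely to reveal this. Enzyme abundances span orders of magnitude, so twenty values can correlate well despite severalfold individual errors, and a uniform bias would leave the correlation untouched. Tag effects also depend on the protein, so a good pilot cannot vouch for the next request.

I would go ahead with one addition: for each enzyme, compare tagged and wild-type cultures by targeted mass spectrometry, using native peptides shared by both forms and normalising to cell number. You already grow the wild type for autofluorescence, and a relative measurement is enough. Use that ratio to accept, correct or flag the entry before it is listed as a wild-type value. Many fusions will probably be fine, but I am fairly confident that your present checks would miss some that are not.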